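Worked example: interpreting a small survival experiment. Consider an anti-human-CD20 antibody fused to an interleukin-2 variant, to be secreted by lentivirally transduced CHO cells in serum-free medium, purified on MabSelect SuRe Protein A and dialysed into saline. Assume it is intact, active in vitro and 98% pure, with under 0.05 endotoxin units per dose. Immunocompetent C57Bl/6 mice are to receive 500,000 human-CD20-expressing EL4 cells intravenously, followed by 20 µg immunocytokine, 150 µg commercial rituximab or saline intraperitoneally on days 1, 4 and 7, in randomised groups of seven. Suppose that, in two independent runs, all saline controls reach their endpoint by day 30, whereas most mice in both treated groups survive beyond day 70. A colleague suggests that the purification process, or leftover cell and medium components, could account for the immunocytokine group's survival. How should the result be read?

The result should be read as a reproducible antitumour effect of the immunocytokine itself.

For the colleague to be right, trace material would have to rescue most mice from an aggressive lymphoma. At 98% purity, each dose contains about 0.4 µg of other protein, some of it probably fragments or aggregates of the product. Ordinary CHO proteins or leached Protein A at that level are not plausible cures. Endotoxin can stimulate antitumour immunity, but 0.05 units is roughly 5 pg, far below the microgram-scale doses generally needed. There is no serum to carry over, and dialysis replaces the elution buffer and small medium components with the same saline the controls receive.

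The main ingredient, meanwhile, is intact, active and able both to bind the tumour cells and to stimulate lymphocytes. Rituximab confirms that the model responds to CD20-directed treatment, and such a large benefit in two randomised runs is very unlikely to be chance. Groups of seven cannot rank the two treatments, but three 20 µg doses of immunocytokine clearly prolong survival.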